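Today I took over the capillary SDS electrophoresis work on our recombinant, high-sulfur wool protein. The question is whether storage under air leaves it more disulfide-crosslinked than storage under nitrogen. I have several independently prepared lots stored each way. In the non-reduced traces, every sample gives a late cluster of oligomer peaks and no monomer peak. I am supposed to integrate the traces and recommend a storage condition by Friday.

I need to compare both storage conditions across matched, increasing reductant doses first. With everything already oligomeric, extra crosslinks can go unseen, whereas partial reduction should liberate sparsely bonded subunits earlier. I'll block free thiols, keep concentration and heating identical, and span zero to well beyond our usual reducing dose, which may be incomplete for this protein. I must check the range and the instrument's tolerance myself. Where nitrogen samples show both forms, I'll compare oligomer area divided by total protein peak area across lots, treating that resistance to reduction as indirect evidence of crosslinking.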